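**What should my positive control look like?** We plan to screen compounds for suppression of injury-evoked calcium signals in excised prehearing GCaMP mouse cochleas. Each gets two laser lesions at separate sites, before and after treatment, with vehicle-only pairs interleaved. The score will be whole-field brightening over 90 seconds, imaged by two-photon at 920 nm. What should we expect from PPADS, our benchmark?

**Best answer.** Most people would worry about rundown between lesions, but your vehicle pairs cover that. I'd look at the score, which pools all the light from the specimen. When treatment alters some other source in the same channel, the change gets booked to the reporter. In flow cytometry, the drug trans-Ned 19 adds its own fluorescence to cells, producing false reporter positives that are both reproducible and dose-dependent.

Your other source is the epithelium, and treatment could turn it down. A compound that merely suppressed the tissue's optical response would then rank as a calcium inhibitor.

So expect PPADS to lower your score, and often to do so without GCaMP too. Damaged cochlear epithelium can brighten by itself, probably because ATP makes supporting cells shrink. That lasts about a minute, squarely within your window, and PPADS reduces it. A plausible trace and a working benchmark therefore can't validate this as a calcium assay.

Run the same paired lesions in several indicator-negative littermates, holding age, turn, depth, power, gain and lesion size constant. Do this for PPADS and then for each hit. Outline expressing cells separately from diffuse patches, and keep a hit only when its reduction in cellular ΔF clearly exceeds its reduction in negative tissue.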